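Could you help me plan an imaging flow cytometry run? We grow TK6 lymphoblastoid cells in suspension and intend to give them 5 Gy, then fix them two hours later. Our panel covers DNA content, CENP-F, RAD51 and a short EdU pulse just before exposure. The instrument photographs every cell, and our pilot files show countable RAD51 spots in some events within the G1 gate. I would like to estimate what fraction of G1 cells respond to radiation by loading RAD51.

The standard analysis gates on 2N, EdU-negative, CENP-F-negative events and subtracts the unirradiated background. Unfortunately, that gate also admits cells born after the exposure. Each G2 or mitotic cell that gets through division contributes two damaged events, both without EdU. The checkpoint is not a reliable barrier, and acquiring more events only makes a biased estimate more precise.

Build the run around preventing those divisions.

First, titrate nocodazole, beginning around 50 ng/mL. Choose the lowest concentration at which unirradiated cells pile up in mitosis with no anaphase or telophase images.

Next, split one culture into four flasks: vehicle sham, vehicle irradiated, nocodazole sham and nocodazole irradiated. Treat an hour ahead of exposure and maintain treatment until the fixative goes in. If you spin the cells down, the resuspension medium needs the drug too.

Extend EdU over the entire period so that you can gate out early S cells, which are dim for CENP-F. Remove mitotic and 4N events as well, since cells escaping arrest without dividing can mimic G1.

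Analyze at least about 200 G1 nuclei per flask in each of three independent runs. Report the spot-positive fraction. Where spots merge, also report total spot area times mean spot intensity for each nucleus. Compute irradiated minus sham once for vehicle and once for nocodazole.

Before comparing them, verify that the drug leaves RAD51 spots intact in irradiated S/G2 cells. Stain an aliquot for RPA to see whether G1 cells have the resected DNA that RAD51 requires.

A response confined to vehicle probably reflects damage acquired before division. An undiminished response supports loading in G1, though not finished recombination, and a reduced one suggests a mixture. Support for this effect comes from limited, indirect fibroblast work, so let your own flasks show how much it matters in TK6. For overnight recovery, switch to live tracking, because lengthy arrest is itself damaging.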